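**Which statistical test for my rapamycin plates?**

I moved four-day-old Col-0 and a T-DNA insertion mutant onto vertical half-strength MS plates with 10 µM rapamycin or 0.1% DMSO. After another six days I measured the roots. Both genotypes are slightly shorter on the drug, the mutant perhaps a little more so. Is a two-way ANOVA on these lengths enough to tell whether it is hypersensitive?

**Best answer**

Those lengths were built up over many days, and the drug may have been effective for only a couple. Wild-type roots can regain normal speed after a day or two on 10 µM rapamycin. Precipitation is a suspected cause, and the fading itself has little documentation, so check it on your medium. A root slowed by half for two of six days ends up losing only about a sixth of its new growth. No ANOVA can recover the missing timing.

Repeat on fresh plates, marking the tips at transfer and at the same hour each day. Scan on day six and measure between marks. Separately for each genotype, divide the average treated segment by the average DMSO segment from that day, then graph the six ratios.

If they rise towards 1, analyse the same early window in both genotypes, probably the first 48 hours. Test genotype × treatment on log growth, with plate as a random effect, and report the curves and recovery times too. If inhibition stays level, your endpoint was fine.

Before claiming TOR hypersensitivity, also compare the doses of stable AZD-8055 that halve growth, covering about 0.03–10 µM.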